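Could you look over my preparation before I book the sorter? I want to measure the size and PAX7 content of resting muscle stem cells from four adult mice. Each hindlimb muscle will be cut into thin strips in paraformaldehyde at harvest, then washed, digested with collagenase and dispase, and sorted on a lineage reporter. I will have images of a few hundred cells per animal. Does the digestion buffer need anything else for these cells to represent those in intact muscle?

Your buffer needs no additions. The concern with this kind of preparation arises when the muscle is digested alive. Dissociation then activates the stress kinases p38 and JNK in the stem cells within 40 minutes, and people who need those cells to survive, expand or engraft should isolate them with SB202190 and SP600125.

Your strips go into paraformaldehyde before they meet an enzyme. Fixed cells cannot mount that response, so the drugs would have nothing to block.

Put your effort into the harvest. Have the fixative beside you, dissect one muscle at a time, and keep the strips thin enough for it to penetrate quickly. Give every sample the same fixation time, then quench and wash well before digesting. Set your gates on fixed material, including a reporter-negative control, since fixation can alter scatter and fluorescence. Stain the samples together, image them at identical settings, and summarize size and PAX7 intensity for each mouse.

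Book the sorter and dissociate the fixed tissue as planned, without inhibitors.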